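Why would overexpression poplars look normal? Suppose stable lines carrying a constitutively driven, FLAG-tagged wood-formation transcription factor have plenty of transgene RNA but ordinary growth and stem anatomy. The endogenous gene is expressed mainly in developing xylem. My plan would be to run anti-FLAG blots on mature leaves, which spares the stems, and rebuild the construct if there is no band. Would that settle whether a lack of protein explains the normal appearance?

Blot developing xylem alongside the leaves before you rebuild anything. A leaf can make a protein without accumulating enough to detect.

Wheat constitutively expressing HA-tagged PLATZ1 does exactly this. Its expanded seedling leaves are rich in transcript and blank on a blot, partly because the proteasome destroys the protein. Shoot apices with their nodes and young stems, where the native gene is active, give bands without any treatment, perhaps because the protein lasts longer there. Whether your poplar factor does likewise is something to check as follows.

1. Take one line with high transcript, peel the bark from an actively growing stem and scrape off the developing xylem. Collect expanded leaves from the same tree.
2. Load equal total protein from each, next to the same tissues from a nontransgenic tree and a known FLAG-tagged protein. Look for a band of the predicted size that is absent from the nontransgenic lanes.
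3. If the leaf lane is empty, prepare leaf protoplasts from that stable line. Split them between 50 µM MG132, which inhibits the proteasome, and DMSO alone. Extract at zero, two and four hours. Those conditions work for wheat and might need adjusting for poplar. A band that emerges only with inhibitor means the cells are making the protein and removing it.
4. Sample all your lines at one stage, using a tissue that gave a clear, specific band.

Do not substitute a transient transfection for these checks. The PLATZ1 construct gives a strong band in transfected leaf protoplasts without inhibitor, even though expanded leaves of stable plants give none.

A xylem band would rule out simple absence of the protein, and you could then ask whether the tagged factor is active and whether extra factor is enough to change the wood. Keep the trees and the construct for now, and give up one stem for the pilot.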